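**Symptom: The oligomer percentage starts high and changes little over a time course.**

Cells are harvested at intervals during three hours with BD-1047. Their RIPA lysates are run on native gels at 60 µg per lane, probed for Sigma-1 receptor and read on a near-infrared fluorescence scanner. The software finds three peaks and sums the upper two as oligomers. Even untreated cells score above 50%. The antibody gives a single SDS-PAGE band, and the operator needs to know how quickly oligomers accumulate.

**Likely cause:** The highest peak is probably unrelated to the receptor. An antibody can be specific against denatured lysate yet bind other material under native conditions, and a fluorescence scanner records that binding just as film does. This constant signal raises the baseline and flattens the response.

**Check:** Scan knockout and wild-type lysates together on one native membrane. Any peak that survives the knockout must be rejected. Include lanes at about 25 µg, where the highest peak should diminish, but do not treat that alone as proof. Inspect the raw traces too. Three hours with 2 µM BD-1047 should move signal out of the lowest peak and into the central one.

**Remedy:** If these checks agree, override automatic detection. Integrate only the central oligomer peak (O) and lowest protomer peak (P), then plot each lane's O/(O + P) against time. Mark the curve provisional until you have a knockout control.

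**Caution:** This behaviour has not been widely tested, and gentler extraction may retain real large complexes. Recheck the knockout after changing antibody, cells or buffer.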